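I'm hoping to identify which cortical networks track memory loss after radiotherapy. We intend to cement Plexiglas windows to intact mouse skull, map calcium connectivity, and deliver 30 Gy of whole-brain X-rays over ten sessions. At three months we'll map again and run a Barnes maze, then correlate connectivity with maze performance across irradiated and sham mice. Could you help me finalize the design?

A quick correlation could credit a network with memory loss when the apparent network change is optical. Radiation can degrade an already implanted Plexiglas window, though the evidence goes no further than anecdote. Irradiated mice might then have both poorer images and poorer memory, producing a correlation with no connectivity change behind it. Shams, whose windows get no dose, would only sharpen that contrast.

Randomize age-matched mice, complete radiation or sham treatment, and implant afterwards. Leave time for healing and a week of acclimation, then image at matched animal and window ages. Because later surgery may not fully protect the images, compare clarity, reflectance and vessel sharpness between groups at fixed settings. Include treatment group in the model relating connectivity to memory.

If you must measure each mouse's network change, first put a few implanted mice through the full course or matched sham anesthesia, and confirm that their windows stay clear for three months. Your stated correlation needs only the final maps, so drop the baseline and implant after irradiation.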